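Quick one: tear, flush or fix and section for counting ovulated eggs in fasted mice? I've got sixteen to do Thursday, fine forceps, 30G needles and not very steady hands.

Tear. It takes a few minutes per mouse and is the most forgiving of unsteady hands. Flushing means threading a needle into the tiny infundibulum, and sectioning sixteen pairs of oviducts is days of work.

Collect 14 to 16 hours after hCG, or early on the morning of estrus for natural ovulation, while the eggs are still clumped in cumulus. Cut out each oviduct with the ovary and a stub of uterus attached, and put it in its own 100 to 200 µL drop of M2 or PBS with BSA. Under transmitted light, find the swollen, translucent ampulla, pin the oviduct to the dish with forceps, and nick the bulge with a 30G needle. The clump should slide out. Add hyaluronidase to about 0.3 mg/mL, wait two to five minutes, and count, noting fragmented eggs separately.

For steadiness, mount the needle on a 1 mL syringe as a handle, rest both wrists on the bench or a folded towel, and keep the tips against the bottom of the dish. Allow about ten minutes per mouse and alternate between groups, so that collection time doesn't bias the comparison. Practise on a spare oviduct beforehand if you can.

Fasting can delay or block ovulation, so some zeros may be real. If there is no bulge or it is empty, shred the whole oviduct a stretch at a time with two needles, let the debris settle, and look for loose eggs. Record their position as well as number, because eggs beyond the ampulla suggest early ovulation. That seems to happen occasionally after stress on proestrus, though whether fasting does it is uncertain. Search both oviducts and check the ovaries for fresh ovulation points before recording a zero.

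Flushing is only worth it if you collect late, once the eggs have lost their cumulus and moved along, and shredding will usually recover those too. Sectioning is better if you can't count on the day. On Thursday, drop the ovaries into 4 percent paraformaldehyde or formalin overnight anyway, so you can check any doubtful result against fresh corpora lutea.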